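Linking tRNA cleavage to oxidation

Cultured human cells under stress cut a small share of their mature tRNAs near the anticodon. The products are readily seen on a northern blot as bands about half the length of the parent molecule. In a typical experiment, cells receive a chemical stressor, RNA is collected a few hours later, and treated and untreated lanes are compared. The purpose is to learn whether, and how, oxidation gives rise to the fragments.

A quick experiment can err in either direction. An arsenite band invites the conclusion that oxidation is responsible, although the antioxidant N-acetylcysteine (NAC) does not prevent it. An empty peroxide lane suggests that oxidation contributes nothing, although it has inhibited RTCB, the ligase that probably mends cut tRNAs.

High yield requires that inhibition together with the departure of RNases from their inhibitor, RNH1. Peroxide lacks the departure, and arsenite lacks the inhibition. Menadione brings about both, and its cleavage is abolished by NAC.

The treatment of choice in U2OS cells is therefore 100 µM menadione for 2 hours. Parallel cultures receive vehicle, 5 mM NAC, and menadione with NAC. Blots are probed for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, then for precursor tRNA-Tyr fragments as evidence of inactive RTCB. Rescue is repeated with a non-thiol antioxidant, since NAC and menadione can react directly.

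The supporting evidence is narrow, and agreement among laboratories is incomplete. Readers should verify these readouts in their own cultures, titrating dose and time for any other line.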